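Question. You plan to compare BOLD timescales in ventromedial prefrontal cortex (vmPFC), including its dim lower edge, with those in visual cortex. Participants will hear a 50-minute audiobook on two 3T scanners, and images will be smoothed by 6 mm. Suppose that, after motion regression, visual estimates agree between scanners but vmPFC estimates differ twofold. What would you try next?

Model answer. The unstable estimate comes from the place that is hardest to measure. When an incidental property feeds a score, cases rich in it stand out falsely. Short peptides, for example, exaggerate how much proteasomes splice, probably because a larger share of their fragments include an end.

Here that property may be signal loss near the sinuses, which varies with acquisition. Averaging the scanners could leave vmPFC looking spuriously slow.

Voxels with low temporal signal-to-noise ratio (tSNR) can have prolonged autocorrelation despite motion regression, possibly from slow artifacts. Reports are mixed, so I would plot decay time against tSNR for each scanner. I would then regress out tSNR within each dataset and correlate the residual maps to see what replicates.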